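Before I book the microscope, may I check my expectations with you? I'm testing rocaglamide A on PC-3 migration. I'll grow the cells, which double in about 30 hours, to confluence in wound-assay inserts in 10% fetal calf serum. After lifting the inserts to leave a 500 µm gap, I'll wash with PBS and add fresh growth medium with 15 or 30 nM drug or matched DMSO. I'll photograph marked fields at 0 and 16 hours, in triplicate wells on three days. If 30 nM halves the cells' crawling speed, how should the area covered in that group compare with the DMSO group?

The newly covered area is the length of the wound edge multiplied by the distance it advances, so while the gap stays open, area should track crawling speed.

You're using full serum, so I should consider division, particularly as rocaglamide inhibits translation and could slow it. With a 30-hour doubling time, 16 hours gives at most about 45% more cells. If all that growth translated into faster advance in the controls, and the drug stopped it entirely, your ratio would fall from 0.5 to roughly 0.35. That is an extreme case, though. Confluent cells divide more slowly, most daughters arise well behind the edge and just pack the sheet more tightly, and those near the front still have to crawl into the space. Over this interval I'd expect division to nudge the ratio down a little without changing the reading.

For scale, if control edges advance at an illustrative 10 µm per hour, the two sides cover 320 µm, or 64% of the gap. At half that speed they cover 160 µm, or 32%. The proportion holds provided the control edges haven't met before you photograph them, which would take about 16 µm per hour each. Subtract each field's 16-hour open area from its own starting area, and treat the three days as your replicates.

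The 30 nM group should cover about half as much new area as the DMSO group, perhaps slightly less.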